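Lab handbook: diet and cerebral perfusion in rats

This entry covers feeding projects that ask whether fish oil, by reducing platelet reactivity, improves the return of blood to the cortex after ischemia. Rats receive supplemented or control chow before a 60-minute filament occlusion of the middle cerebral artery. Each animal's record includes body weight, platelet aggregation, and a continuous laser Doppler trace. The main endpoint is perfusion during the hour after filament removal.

1. Coat the occluder with collagen by dipping an already blunted, marked, and disinfected filament repeatedly in 1 mg/ml fibrillar aggregometry collagen, then air-drying it. Collagen activates platelets, encouraging obstruction that remains after removal. With nylon alone, most flow can return on either chow, so a useful diet may seem worthless.
2. Weigh a dry batch before and after coating, and divide the gain by the count, because dip number does not establish load. Start near 5 µg each, remembering that this is a mouse target.
3. Remeasure the tips, keep them dry, and omit heparin, since changes in fit, coating, or clotting could alter reflow.
4. Try coated and uncoated filaments of one diameter in rats on control chow, because the mouse evidence is slim and may not transfer. Require occlusion flow below 20% of baseline. Look for recovery that stalls well short of normal, using a third of baseline as a loose guide.
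5. Adjust before comparing diets. Near-complete recovery calls for checking collagen activity and load, while excessive mortality calls for less collagen.
6. Retain poorly reperfused animals unless occlusion failed or the vessel was perforated, because their deficit is what the diet is meant to reduce.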